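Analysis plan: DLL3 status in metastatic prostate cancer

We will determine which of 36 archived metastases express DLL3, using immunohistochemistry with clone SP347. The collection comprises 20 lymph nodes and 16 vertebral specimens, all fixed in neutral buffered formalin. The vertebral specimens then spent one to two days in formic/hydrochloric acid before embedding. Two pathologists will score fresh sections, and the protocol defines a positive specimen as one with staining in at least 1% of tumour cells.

Vertebral specimens with membranous-only staining will be reported as "indeterminate, possible decalcification artefact" and withheld from the positive set, however many cells stain. The 1% threshold offers no protection, because prolonged strong acid can give negative cells membranous SP347 staining despite prior fixation. These specimens will not be counted as negative either, since the same treatment weakens true expression.

Before scoring, we will confirm each block's decalcifier and exposure time. Readers will record cytoplasmic and membranous staining separately, as genuine expression is typically granular and cytoplasmic. Each will calculate an H-score as 1 × percent weak + 2 × percent moderate + 3 × percent strong cells, but this ignores localisation and will not override an indeterminate call. Lymph nodes will be read normally, including weak or mixed staining.

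Indeterminate cases will be resolved on undecalcified or validated, gently decalcified tumour, preferably from the same lesion. Unresolved cases will be listed separately. No correction factor will be applied, because the evidence is limited to a few cell lines and gives no false-positive rate in tissue.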